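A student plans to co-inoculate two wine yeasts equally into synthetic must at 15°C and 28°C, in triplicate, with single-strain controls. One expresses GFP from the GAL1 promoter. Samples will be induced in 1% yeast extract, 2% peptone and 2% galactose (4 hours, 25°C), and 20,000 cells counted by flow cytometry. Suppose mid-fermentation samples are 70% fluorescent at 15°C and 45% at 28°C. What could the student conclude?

The GAL1 promoter is repressed by glucose and induced by galactose, so the incubation reveals which cells belong to the tagged strain. Could growth during those four hours distort the proportions? Yeast moved from must to galactose lag before dividing, allowing roughly one division at most, and all samples receive the same treatment. Turning 45% into 70% would take about one and a half extra doublings by one strain, so this cannot reasonably explain the gap.

Provided the replicates agree and the single-strain controls separate cleanly, the tagged strain outcompetes its partner by mid-fermentation at 15°C, by about 2.3 to 1. At 28°C it is about level or slightly behind, so its advantage depends on temperature.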